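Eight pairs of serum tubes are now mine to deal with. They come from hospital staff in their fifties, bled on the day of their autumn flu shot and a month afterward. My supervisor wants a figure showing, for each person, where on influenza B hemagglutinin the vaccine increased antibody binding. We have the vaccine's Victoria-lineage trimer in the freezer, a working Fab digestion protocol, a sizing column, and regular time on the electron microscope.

The natural first move is to put everything on the vaccine trimer and add more Fab if the maps look bare. But these people have decades of influenza B memory. Avidity lets a vaccine recall cells whose Fabs grip it poorly, and those Fabs can fall off on the column however much I load. At an off-rate of 0.01 per second, practically none remain after half an hour.

They may hold much better to something like their priming strain. So I will also express a B trimer from the 1970s and a Yamagata-lineage one from around 1990. Both bleeds go on all three proteins, in separate tubes because the trimers look alike, with equal delays before staining. The early bleed matters on the old proteins too, or longstanding antibodies would pass for boosted ones.

My figure will combine every site that appears or strengthens between bleeds on any one trimer. This rests on little direct evidence, so I will pilot a few donors and test added sites by serum competition. Blank regions get labeled "undetected."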